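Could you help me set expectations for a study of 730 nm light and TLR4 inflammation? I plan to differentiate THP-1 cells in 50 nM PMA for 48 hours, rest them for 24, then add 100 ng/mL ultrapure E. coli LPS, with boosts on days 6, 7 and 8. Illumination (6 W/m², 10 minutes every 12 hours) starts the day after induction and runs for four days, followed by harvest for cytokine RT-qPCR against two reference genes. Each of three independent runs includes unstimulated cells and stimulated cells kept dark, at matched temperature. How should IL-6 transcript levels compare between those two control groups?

Let's follow the IL-6 message from receptor to Cq. We start with PMA-differentiated cells carrying TLR4 and CD14. PMA leaves some inflammatory activity after a day's rest, but basal IL-6 is usually low, so LPS has plenty of room to raise it. We might wonder whether LPS represents other triggers, such as viral spike protein. That would matter if we extrapolated to them, but our question concerns TLR4, and ultrapure LPS is its standard agonist.

Next we make the transcript, and here we meet the main risk, endotoxin tolerance. The first dose gives a burst within hours, after which feedback dampens signalling and the boosts produce smaller responses. Meanwhile, the message decays quickly and the secreted protein stays behind in the medium, so we harvest only recent transcription. Could that erase the difference? The initial induction is often roughly a hundredfold or more, so even losing 90 to 95 percent leaves us above baseline. With LPS replenished through day 8, a reduced signal is likelier than none.

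Finally, we extract, reverse transcribe and normalise. Detached cells are left behind, but they take their reference transcripts with them, and extraction losses largely cancel too. If unstimulated IL-6 sits near the detection limit, our fold change becomes imprecise while its direction stays clear.

We should therefore expect clearly higher IL-6 in the stimulated dark cells, roughly severalfold to tens of times the unstimulated level, and below the first-dose peak. We should fix the interval between the last boost and harvest, since a longer wait will narrow the gap.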